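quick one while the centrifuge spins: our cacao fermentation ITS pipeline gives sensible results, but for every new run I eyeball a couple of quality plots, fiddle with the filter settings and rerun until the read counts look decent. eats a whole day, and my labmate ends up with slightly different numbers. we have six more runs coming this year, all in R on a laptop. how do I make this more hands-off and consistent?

Choose the filter settings once, freeze them in one script, and let a pass or fail report tell you when to look closer. Tuning each run is the likeliest reason you and your labmate disagree, followed by different package versions and unset seeds.

Assuming you use DADA2, I'd spend one day setting up the following:

- Keep the settings in one config file. Remove primers and read-through with cutadapt, then run paired-end Trimmomatic with SLIDINGWINDOW:5:20 to cut each read where its own quality drops. This also helps keep genera whose quality collapses mid-read. For filtering, start with maxN=0, maxEE=c(2,2), truncQ=2, minLen=50 and truncLen=0, since ITS length varies. Try these on your best and worst old runs, comparing genus counts with and without window trimming. If reverse reads still cause heavy filtering losses, relax maxEE to c(2,5), then lock it. Relaxing it alone leaves bad tails that can block merging.

- Make the script take just a run folder and sample sheet. It should learn errors separately for each run, denoise, merge and save the sequence table as an RDS file, which keeps memory manageable on a laptop.

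- Use a second script to combine runs with mergeSequenceTables, remove chimeras and assign taxonomy against one fixed UNITE release.

- Share the code through Git, pin packages with renv and record the cutadapt and Trimmomatic versions. Call set.seed before error learning and taxonomy assignment.

- Have each run save quality plots and a table of reads surviving each step. Reasonable starting flags per sample are under 10,000 final reads, under 60% of raw reads passing the filter, under 80% of those merging, or blanks approaching sample depth. Adjust these against your old runs.

When something is flagged, find the step responsible. Filtering losses suggest poor sequencing or primer dimers, merging losses suggest long amplicons or poor read ends, and heavy chimera losses often mean leftover primers. Watch Saccharomyces and Hanseniaspora, whose relatively long ITS can drop out while totals look fine. If trimming removes their overlap, trim more gently or use forward reads alone. If a setting really must change, reprocess every run with it.

Finally, both of you should process the same old run from a fresh R session and confirm the tables match. After that, each run should take about fifteen minutes of your attention.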